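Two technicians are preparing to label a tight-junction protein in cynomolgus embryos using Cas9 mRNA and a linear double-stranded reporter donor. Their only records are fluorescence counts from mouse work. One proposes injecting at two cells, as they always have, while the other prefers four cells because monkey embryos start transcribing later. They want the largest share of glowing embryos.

**1. How do positive counts arise?**

An embryo glows when at least one cell repairs its cut using the donor and expresses the reporter. End joining competes for those cuts.

**2. Whose schedule is better?**

Neither is the best choice. Unlike mouse embryos, cynomolgus embryos tend to yield fewer knock-ins with each early cleavage, so they should inject zygotes showing two pronuclei. Evidence is sparse, and any later schedule should be tested against concurrent zygotes.

**3. What else helps?**

They can curb microhomology-mediated end joining by co-injecting 100 ng/µl CasRx mRNA with three or four POLQ guides, each at 50 ng/µl.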